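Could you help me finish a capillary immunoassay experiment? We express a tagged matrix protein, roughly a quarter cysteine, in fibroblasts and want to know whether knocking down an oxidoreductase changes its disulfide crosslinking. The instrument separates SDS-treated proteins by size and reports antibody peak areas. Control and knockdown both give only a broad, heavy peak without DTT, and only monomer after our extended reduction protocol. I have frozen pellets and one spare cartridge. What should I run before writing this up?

Reporting "no effect" now could miss a real difference. A subunit travels in the heavy peak whether one disulfide holds it or several, and exhaustive reduction frees it either way. Capillaries share this limitation with gels. Partial reduction should release weakly attached subunits first, so spend the cartridge on intermediate doses.

Lyse the pellets with N-ethylmaleimide to block free thiols, leaving out reductant. Divide each lysate across a DTT series from zero to the instrument's permitted maximum. Include the kit's standard dose, which may only partly reduce a protein this rich in cysteine. Match protein concentration, incubation time and heating, and pair control with knockdown at every dose.

Divide oligomer area by the summed monomer, dimer and oligomer areas. Watch for lost signal, since very large species may escape measurement. Choose a dose where the control clearly shows monomer and oligomer, check that other informative doses agree in direction, and later repeat it with independent cultures. That confirmation matters because the approach has little validation. Report any difference as resistance to reduction, an indirect sign of crosslinking.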